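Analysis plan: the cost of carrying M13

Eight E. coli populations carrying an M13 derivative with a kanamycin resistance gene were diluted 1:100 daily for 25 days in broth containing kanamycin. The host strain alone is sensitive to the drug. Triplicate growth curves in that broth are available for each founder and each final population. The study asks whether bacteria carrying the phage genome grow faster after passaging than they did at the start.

We will average the triplicates, subtract each founder's maximum growth rate from its descendant's, and report the mean of the eight differences with a 95% confidence interval.

Unselected M13 can disappear during passaging while growth remains fast, which is the reason for adding about 1% uninfected ancestor in unmarked experiments. Here, kanamycin removes daughters that fail to inherit the phage's resistance gene. Plain transfers were therefore appropriate, and all eight populations will be analyzed as carriers. Conclusions will concern carriage only, because marker selection does not ensure continued virion production.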